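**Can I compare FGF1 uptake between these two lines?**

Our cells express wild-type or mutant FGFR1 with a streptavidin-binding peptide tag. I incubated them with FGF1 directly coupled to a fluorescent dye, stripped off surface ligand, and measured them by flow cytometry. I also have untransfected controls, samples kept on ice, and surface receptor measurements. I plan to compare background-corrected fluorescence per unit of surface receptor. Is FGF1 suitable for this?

**Best answer**

Yes, go ahead. FGF1 can cause trouble when tagged receptors are captured on streptavidin-agarose, because it may bind the resin and inflate apparent binding. That is when you would start with FGF2. Your signal comes from directly labeled ligand inside intact cells, with no resin anywhere in the assay, and the tag alone does not create that problem. Use the ice samples to confirm stripping, subtract uptake by untransfected cells, normalize to surface receptor, and compare the lines across independent repeats.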